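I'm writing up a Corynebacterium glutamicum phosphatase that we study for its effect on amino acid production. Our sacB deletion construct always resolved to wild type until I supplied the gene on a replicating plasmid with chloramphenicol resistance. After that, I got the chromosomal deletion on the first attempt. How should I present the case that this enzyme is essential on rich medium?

Try removing the plasmid copy first. It may merely have helped the mutant survive competition and sucrose selection, leaving open whether a null can grow. Transform your deletion strain with equal amounts of empty or gene-carrying plasmid that shares the resident replicon but has another marker. Select only for that marker on rich medium, wait for slow colonies, and screen for chloramphenicol sensitivity. Verify gene loss by PCR and Southern blot. If both plasmids displace the resident similarly, you have a viable null. If only the gene-carrying one does, essentiality is well supported.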